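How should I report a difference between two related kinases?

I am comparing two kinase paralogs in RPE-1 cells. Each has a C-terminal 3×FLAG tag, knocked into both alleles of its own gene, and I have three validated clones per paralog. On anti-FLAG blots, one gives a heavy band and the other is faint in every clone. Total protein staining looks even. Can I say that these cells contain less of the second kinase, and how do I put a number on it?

Run a dilution series of your lysates first, because the number depends most on both bands being within the linear range. A saturated band will make the gap look smaller than it is. After that, ordinary blot quantification will answer your question.

A result like this needs more caution when the proteins come from transfected plasmids. A shared vector can hold back one coding sequence much more than its relative, so you would compare both in a second vector with a different 5′ untranslated region before blaming the proteins. Your tags are in the native genes, however. Each kinase is made using its own promoter and 5′ untranslated region, and their influence is part of the biology you want to measure. There is no expression vector to swap.

1. Load twofold dilutions of each lysate, and choose amounts for which halving the load halves the signal.
2. Grow all clones to similar density, lyse them in the same way, and run them on one membrane. Include untagged parental cells to identify nonspecific bands.
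3. Check that both proteins extract and transfer well, especially if their sizes differ.
4. Subtract local background from each FLAG band, and divide by the total protein signal in that lane.
5. Average the clones for each paralog, and divide the value for the faint kinase by the value for the strong one.
6. Repeat with fresh cultures on at least three days. Report the geometric mean ratio with a confidence interval calculated on the log scale, and show the individual clones.

If the difference holds, you can say that the second kinase is less abundant in these cells under your culture conditions, as measured with endogenous tags. Should you want to know why, go straight on to mRNA and turnover measurements.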